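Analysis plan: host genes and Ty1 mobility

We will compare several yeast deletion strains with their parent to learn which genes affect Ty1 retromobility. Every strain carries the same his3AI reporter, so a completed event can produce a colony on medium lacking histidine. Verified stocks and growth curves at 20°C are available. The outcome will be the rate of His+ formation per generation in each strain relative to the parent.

All cultures will be sampled in mid-exponential phase after matched doublings. Growth to saturation is unsuitable because His+ frequency is not a stable record of past events. Apparent rates can be roughly sixfold lower by early stationary phase, and the bias need not cancel between strains. Regrowth also reduces the frequency as doublings accumulate, even at 30°C.

1. Prepare starters at 30°C, then inoculate independent cultures at 5,000 cells/mL and incubate at 20°C.
2. Schedule each strain as lag + 11 × doubling time, and harvest at a measured density near 10⁷ cells/mL, provided its growth curve is still exponential there.
3. Plate immediately on histidine-free and rich media. Use larger cultures if events are scarce.
4. Divide His+ counts by viable counts, correcting for dilution, and confirm similar doublings with g = log2(final/initial viable density).

Fluctuation estimates will be reported as apparent rates, alongside phase and g. Because the size of the bias is not established across backgrounds, important comparisons will be repeated at a second harvest density.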